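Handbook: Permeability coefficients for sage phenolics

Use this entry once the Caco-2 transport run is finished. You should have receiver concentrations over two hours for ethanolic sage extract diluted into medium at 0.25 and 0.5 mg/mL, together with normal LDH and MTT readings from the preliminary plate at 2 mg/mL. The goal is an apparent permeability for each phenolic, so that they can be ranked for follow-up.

1. Postpone ranking. Extracts can look harmless where they precipitate yet damage membranes four to eight times lower, distorting transport despite normal MTT.
2. Measure two-hour LDH across twofold dilutions from 2 to 0.031 mg/mL at constant ethanol. Evidence for such reversals is limited, so check yours.
3. Centrifuge cell-free mixtures, because percentage absorbance loss rising with dose reveals precipitation.
4. Calculate release as 100 × (treated − vehicle) / (full lysis − vehicle). Report permeability only for doses below the first exceeding 10%, since recovery above it is suspect.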